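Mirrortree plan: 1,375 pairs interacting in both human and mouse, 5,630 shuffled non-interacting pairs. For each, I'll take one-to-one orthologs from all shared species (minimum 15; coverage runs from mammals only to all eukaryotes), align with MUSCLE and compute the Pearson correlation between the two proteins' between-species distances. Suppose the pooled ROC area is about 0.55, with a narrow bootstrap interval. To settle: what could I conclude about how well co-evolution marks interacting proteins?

I start with the signal, which is a shared change in evolutionary rate along particular branches. Ortholog selection discards every branch that either protein lacks, so each pair retains a different amount of that history. Among mammals, conserved proteins may differ at only a few sites, and their distances become largely noise or gene-model error. Across eukaryotes there is much more rate variation to detect, but deep splits also give unrelated proteins high correlations through the common species tree.

Pearson's correlation then reduces all this to one number, leaving the span behind. The pooled ROC compares mammal-only interactors with eukaryote-wide controls, and vice versa. Could that matter enough? As a rough illustration, if a quarter of pairs separated at 0.70 and the rest at 0.50, even within-span comparisons would average 0.55. Such dilution is plausible with this coverage. Shuffling can also change the shared span, creating spurious separation, and a narrow bootstrap interval reveals neither problem.

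I could conclude only that this pooled score discriminates poorly, which does not establish that co-evolution is a uniformly weak marker. I would calculate ROC areas within spans, match controls on species coverage, and remove the species-tree trend. I expect better separation for widely conserved pairs and little for mammal-only pairs.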